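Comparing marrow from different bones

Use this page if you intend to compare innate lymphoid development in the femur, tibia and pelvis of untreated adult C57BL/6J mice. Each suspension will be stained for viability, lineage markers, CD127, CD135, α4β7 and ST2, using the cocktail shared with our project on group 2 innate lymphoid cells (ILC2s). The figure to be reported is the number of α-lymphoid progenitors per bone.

Most people would start with the conventional α4β7⁺ progenitor gate, and here they would be right. That gate undercounts late ILC2 precursors in resting adult C57BL/6J marrow, because they bear little α4β7. However, α-lymphoid progenitors are defined by expressing it, so a cell lacking it does not belong in your total.

1. Prepare each bone separately and note what fraction of its suspension you stain, so that you can scale up later.
2. Add a known number of counting beads, because the cytometer will not acquire the whole tube.
3. Select live, single, lineage-negative cells, which removes dead cells, doublets and mature blood lineages.
4. Select CD127⁺ CD135⁻ cells to keep IL-7 receptor-bearing cells while removing CD135⁺ common lymphoid progenitors.
5. Exclude ST2⁺ cells, since these are ILC2s.
6. Apply the usual α4β7⁺ gate, because it defines the population requested.
7. Multiply gated events by beads added over beads acquired, then divide by the fraction stained to cover the whole bone. Report this as α-lymphoid progenitors per bone.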